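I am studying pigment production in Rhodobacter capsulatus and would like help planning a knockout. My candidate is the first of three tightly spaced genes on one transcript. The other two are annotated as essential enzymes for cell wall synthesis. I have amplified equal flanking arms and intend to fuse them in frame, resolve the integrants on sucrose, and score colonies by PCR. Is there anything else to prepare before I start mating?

Prepare a second construct. Your fusion could remove an internal promoter or destabilize the transcript, starving the cell of the two essential enzymes. You would then recover only wild type even if the candidate were dispensable.

1. Look up how this locus has been disrupted in relatives. If only a marked replacement works there, start with that. Without precedent, build both alleles from your arms.
2. For the marked allele, use a gentamicin cassette with its own promoter, reading toward the wall genes. Avoid terminators and omega interposons, and preserve the next gene's ribosome-binding site and start codon.
3. Resolve those integrants on sucrose with gentamicin. Single crossovers are resistant too, so verify loss of both backbone and target.
4. Keep the cassette, because excision would remove a promoter the cells may need.
5. Compare downstream RNA with wild type, and test whether the candidate alone restores pigmentation.

Support for this design is thin. It comes from one Pseudomonas locus, lbcA-lolB-ipk, where the promoter's role is untested. Prefer your unmarked allele if it is recoverable and downstream expression stays normal.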